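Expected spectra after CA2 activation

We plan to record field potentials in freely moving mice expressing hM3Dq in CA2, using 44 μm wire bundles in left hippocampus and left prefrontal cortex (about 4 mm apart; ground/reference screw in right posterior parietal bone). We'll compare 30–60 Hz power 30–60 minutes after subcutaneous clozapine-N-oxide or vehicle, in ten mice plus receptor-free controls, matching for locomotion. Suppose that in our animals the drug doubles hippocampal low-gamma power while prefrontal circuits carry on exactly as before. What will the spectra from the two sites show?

Each channel measures the voltage at its wire minus that at the screw, so hippocampal gamma could enter your prefrontal recording at either end.

Direct conduction to the prefrontal wire should be slight. Gamma arises from local, partly cancelling current sources whose fields fall steeply with distance, and 4 mm is a long way on that scale.

The screw is the more plausible route, because it sits above the right hippocampus, which may also respond to CA2 activation. However, it is separated from those sources by cortex and averages over a broad area, which attenuates gamma much more than the widely coherent theta rhythm. As a rough estimate, suppose it picks up a tenth of the hippocampal gamma amplitude, while local prefrontal gamma has a third to a half of that amplitude. Contamination would then supply about 4–8% of baseline prefrontal power, and doubling it would add the same percentage. A 50% rise would require the contaminating signal to be as strong as the local one, which is unlikely with a working prefrontal electrode.

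You should therefore see roughly doubled 30–60 Hz power in hippocampus, about 3 dB, while the prefrontal drug and vehicle spectra nearly overlap, with perhaps a few percent to ten percent extra power. Receptor-free controls should change at neither site. If a small prefrontal rise appears, subtract signals from separated prefrontal wires before interpreting it, since this cancels the shared reference. Do the same before interpreting coherence, which is more sensitive to shared signals.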